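Deleting a gene for pyoverdine, a bacterial iron scavenger, is supposed to reveal whether that compound inhibits rival bacteria. I read that the deletion can also abolish a different antimicrobial activity, possibly through shared machinery. Pyoverdine is then named as the inhibitor when it does very little.

Immunologists face something similar when they deplete Sec22b to interrupt traffic from the endoplasmic reticulum. Vesicles carrying a peptide-trimming enzyme can nearly vanish too, and losing that enzyme is enough to impair antigen presentation. In both cases, I see two losses being entered under one name.

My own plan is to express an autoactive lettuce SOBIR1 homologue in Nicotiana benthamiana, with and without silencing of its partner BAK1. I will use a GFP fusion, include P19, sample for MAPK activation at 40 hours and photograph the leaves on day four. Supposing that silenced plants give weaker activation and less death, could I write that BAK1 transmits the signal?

My knockdown corresponds to their deletion and depletion, and signalling is the function I would be tempted to name. The second loss could be receptor protein. I would have guessed the opposite, since autoactive receptors often accumulate better when kinase-dead, but Arabidopsis SOBIR1 becomes scarcer after BAK1 silencing. Perhaps BAK1 stabilises it, or perhaps the stunted plants express transgenes poorly. If the lettuce protein also drops, I could mistake a shortage of receptor for a broken relay.

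So I couldn't write that yet. I will immunoprecipitate from equal total protein before collapse to see which way abundance moves. Unlike pyoverdine, BAK1 can't simply be purified and spotted on a plate, so I need to obstruct it in place. In unsilenced plants I will co-express a neutral control, wild-type BAK1, or dominant-negative D416N or C408Y, adjusting inocula until receptor levels match. I will claim a signalling role if the variants give less death than wild type and less Pro-Q phosphostain per unit of Sypro-stained receptor.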